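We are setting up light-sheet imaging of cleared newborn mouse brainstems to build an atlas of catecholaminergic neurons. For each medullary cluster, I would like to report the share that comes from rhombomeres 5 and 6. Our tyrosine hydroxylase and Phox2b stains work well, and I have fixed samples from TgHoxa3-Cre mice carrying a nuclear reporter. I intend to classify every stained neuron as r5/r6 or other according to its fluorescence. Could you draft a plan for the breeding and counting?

Make MafB-Cre your main driver. It covers r5 and the whole of r6, whereas TgHoxa3-Cre leaves out caudal r6. Your present scheme could put an entire r6 cluster in the "other" category. Excellent labeling of an r5 control would give no warning, because the control lies outside the gap.

1. Breed MafB-Cre, TgHoxa3-Cre and Egr2-Cre separately to the same nuclear reporter, and process the brainstems identically.

2. Collect matched embryos from each cross when your neurons are being specified, for example at E11.5. Egr2-Cre marks r3 and r5, so the back of its second stripe locates the r5/r6 border. Measure how far the other two domains extend past it. Fluorescence beside the otic vesicle is insufficient proof of full coverage.

3. For each cluster, animal and driver, divide the number of neurons carrying both your markers and the reporter by the total carrying your markers.

4. Read the three fractions together. Assign clusters labeled in every cross to r5. Assign those labeled by MafB-Cre and TgHoxa3-Cre, but not Egr2-Cre, to rostral r6. List those labeled only by MafB-Cre as probably caudal r6. Reserve "other" for clusters that MafB-Cre leaves unlabeled after you have verified its coverage. Intermediate fractions could mean mixed ancestry or mosaic recombination, so do not automatically report them as shares of origin.

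5. Test for late Cre expression, for instance by in situ hybridization on newborn sections. MafB is active in some differentiated neurons and in microglia. Where feasible, support the assignment by using each driver to delete a gene the cluster requires.

The evidence for caudal r6 assignments is limited and comes mostly from differences between drivers. The edge may also shift with reporter and background, so rely on your own embryo map. Until then, annotate negative clusters in your existing samples as "not derived from r5 or rostral r6, with caudal r6 untested."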